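When repeated simulations of a ring-shaped peptide agree, a hasty reader declares its shape solved. All may be stuck behind one barrier, which requires neighbouring backbone angles to flip together. Hotter simulations can reveal quite another shape.

Likewise, the neural network layer that best matches an auditory brain region can replicate across listeners, yet change with the scoring metric, because metrics weight features differently. In both cases, the repeats leave the source of error untouched.

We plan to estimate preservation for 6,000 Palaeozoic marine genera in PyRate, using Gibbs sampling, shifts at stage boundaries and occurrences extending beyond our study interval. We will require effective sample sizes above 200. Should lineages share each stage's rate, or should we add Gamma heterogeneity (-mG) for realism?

Effective sample size is an internal test, and such tests say nothing about possibilities never visited. A chain may linger in one region as the peptide does, while more iterations, like more listeners, merely repeat the answer. With large datasets, Gibbs and -mG can indeed give stable replicates with sharply different preservation rates, probably from poor mixing. A stage could look securely well or badly sampled by accident.

Choose the shared rate, noting that it ignores lineage differences. Without -mG, Gibbs and Metropolis-Hastings estimates are almost identical. Run ten age-randomised replicates, starting at 10 million iterations with 10% burn-in. Compare them in every bin before pooling, and check on a manageable subset that the two samplers follow the one-to-one line.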